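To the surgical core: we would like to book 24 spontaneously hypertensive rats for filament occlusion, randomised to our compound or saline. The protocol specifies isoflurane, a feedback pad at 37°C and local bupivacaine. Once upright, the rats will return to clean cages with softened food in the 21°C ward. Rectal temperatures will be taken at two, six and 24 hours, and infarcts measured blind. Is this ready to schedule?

Not quite, because your control ends well before your monitoring begins. When outside help is removed from a system that hasn't recovered, it can drift and return before anyone looks, leaving a reassuring record.

Your unwatched interval is the first two hours off the pad. Both groups are likely to cool then, although that expectation comes from operated rats without stroke. Since cold is itself neuroprotective, you could report a benefit at normal temperature that was really obtained under hypothermia.

Even vehicle-treated rats can reach about 34.5°C roughly 45 minutes after waking in a 21°C room, despite a steady 37°C on the table. Isoflurane clears quickly, but its effect on thermoregulation probably lingers. Nor should you count on stroke fever, as this strain runs at only 37–38°C after occlusion even when warmed.

Please add six hours with each cage half over a 37°C mat. We'll pilot that in shams and stroke animals, recording cage-side air temperature and logging core temperature every five minutes for 24 hours. If any fall below 36°C, we'll extend the warming before booking the rest.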